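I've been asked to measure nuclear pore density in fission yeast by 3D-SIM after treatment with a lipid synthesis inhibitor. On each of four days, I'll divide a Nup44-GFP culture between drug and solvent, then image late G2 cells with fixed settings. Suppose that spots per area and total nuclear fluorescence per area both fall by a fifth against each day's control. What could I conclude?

I'd be comparing counts made through a label, and such counts can reflect the label chosen. Different tagged nucleoporins give different pore numbers in this yeast, for no known reason, and the gap can pass for biology.

For that to produce my drop, though, the marker would have to differ between the groups. Mine come out of one flask, with the same nucleoporin and fluorophore. Each day also has its own reference, and falling fluorescence would argue against mere clustering.

I could conclude that treatment lowers pore density, measured with Nup44-GFP, by about a fifth. I'll run it as assigned and report the four drug-to-solvent ratios.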